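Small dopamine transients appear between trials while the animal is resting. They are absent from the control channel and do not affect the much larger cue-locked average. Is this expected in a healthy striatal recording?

Yes, this is expected. Dopamine neurons fire occasional bursts at rest, and striatal release is also shaped locally, so a healthy recording usually shows spontaneous transients between trials. Their absence from the control channel argues against movement artifacts, and because they are not time-locked to the cue, they should wash out of the average, just as you see.

Real events typically rise quickly and decay more slowly, over a few hundred milliseconds to a couple of seconds depending on the sensor and subregion. If yours look like that, carry on without filtering them out or excluding trials. A few analysis habits will help:

- Use a baseline window of a few seconds, or take its median, so that a transient just before the cue does not distort that trial's amplitude.
- Keep ΔF/F alongside z-scores when comparing groups or sessions, because more spontaneous activity raises the standard deviation and makes the same cue response look smaller.
- If you want to quantify the transients, apply one detection rule throughout, such as a prominence of about three times a robust estimate of the noise standard deviation. Run it on the control channel too, as a rough check on false positives.

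It is also worth saving five minutes of rest per session, since these events are a handy check on signal quality over time.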